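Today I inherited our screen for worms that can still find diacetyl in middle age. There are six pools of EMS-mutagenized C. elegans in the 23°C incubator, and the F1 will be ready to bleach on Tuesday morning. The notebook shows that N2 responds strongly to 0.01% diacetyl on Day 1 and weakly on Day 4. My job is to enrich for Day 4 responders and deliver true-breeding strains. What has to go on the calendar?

Everything depends on getting progeny from worms that have almost no self-sperm left. I need young males, but relying on them alone may leave me with smaller broods than I could have. A day on FUdR as the worms reach adulthood can improve their later fertility with males, provided I then remove it.

On Tuesday at 9 a.m., I bleach the F1 and put the eggs on plain seeded NGM. On Thursday at 9, the worms go onto 25 µM FUdR. On Friday at 9, I wash them onto seeded plates without drug. Friday is the appointment I cannot miss, since I have no grounds to expect a benefit from exposure over the weekend.

Monday at 9 is hour 144. I run the diacetyl assay for 30 minutes with no azide, gather each pool's responders, and add unmutagenized Day 1 males, picked as L4s on Sunday. Their grandchildren get the same pulse and assay, because recessive mutations will be hidden in the first generation. Once a pool is plainly ahead of N2 of the same age, I single out 8 to 16 animals and score their lines on Days 4 and 5.

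There is little evidence on how large the fertility gain is. Before expanding the screen, I will split N2 into four groups, receiving the pulse, Day 4 mating, both, or neither. I will record live offspring per hermaphrodite and how many breed at all, then set my collection size accordingly.

Before handing over any strain, I need to show that it specifically resists the decline. It should resemble N2 when young at a diacetyl dilution giving half the maximal response, and have an ordinary lifespan and self-reproductive span.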